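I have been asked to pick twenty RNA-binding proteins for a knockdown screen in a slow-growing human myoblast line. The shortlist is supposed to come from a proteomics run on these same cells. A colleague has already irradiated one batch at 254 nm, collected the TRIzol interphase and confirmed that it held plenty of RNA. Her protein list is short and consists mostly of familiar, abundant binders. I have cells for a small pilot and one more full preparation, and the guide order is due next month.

Most people would repeat the irradiation and take the top twenty. But UV probably attaches only a small share of bound proteins, and a few links suffice to move a transcript. Her good RNA yield therefore cannot reassure me, and my screen could miss the scarcer regulators.

I should recover much more protein with 0.1% formaldehyde in PBS for 10 minutes at room temperature, followed by 125 mM glycine for 5 minutes. I will take the interphase through three TRIzol and chloroform separations, precipitate it, redissolve it with heat and digest with RNase A/T1. After another separation, I will collect protein from the organic phase.

The support for this comes from a few markers in HEK293T, so my pilot will compare equal fractions of fixed, irradiated, uncrosslinked and no-RNase myoblast preparations. I need hnRNP C and SRSF1 to depend on RNase, with actin and histone H3 absent.

I will draw the shortlist from the fixed sample, minus glycoproteins. Since fixation can retain indirect partners, I will return to UV before calling any screen hit a direct binder.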